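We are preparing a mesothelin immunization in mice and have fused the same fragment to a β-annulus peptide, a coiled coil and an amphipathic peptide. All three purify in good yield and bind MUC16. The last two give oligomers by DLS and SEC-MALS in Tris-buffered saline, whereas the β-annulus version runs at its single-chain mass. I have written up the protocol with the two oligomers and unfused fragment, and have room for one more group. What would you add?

Add the β-annulus fusion, using the monomeric fraction you already have. Such fusions can be considerably more immunogenic than unfused antigen even when both sizing methods detect no assembly. Unless you need a defined particle or an oligomer-dependent epitope, yours has passed every test that should exclude it.

Two measurements may show what sizing misses. On an SPR chip carrying MUC16, inject fusion and unfused fragment at 200 nM for two minutes and watch dissociation for fifteen. Compare slopes of ln(R/R0) against time, where R/R0 is the fraction of response remaining. Use about six repeats, since slowing may be subtle. If animals allow, also inject comparably labeled proteins into opposite footpads and image the popliteal nodes for 72 hours or more, because an early deficit can become a late advantage.

Neither assay is an established predictor, so keep the group even if both show nothing. Match fragment boundaries, dose and adjuvant, and judge by MUC16 blocking, mesothelin titers and anti-scaffold titers. Then check whether either assay anticipated the result.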